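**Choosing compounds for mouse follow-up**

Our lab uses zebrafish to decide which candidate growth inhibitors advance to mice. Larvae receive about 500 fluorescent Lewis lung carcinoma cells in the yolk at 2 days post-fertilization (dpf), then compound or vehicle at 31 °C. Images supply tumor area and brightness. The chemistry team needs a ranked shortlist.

Most people would first rank compounds by last-day fluorescence. If control grafts are already disappearing, that ranking may reflect clearance more than growth inhibition.

1. Pilot untreated cells in yolk and perivitelline space at one temperature. Yolk grafts may enlarge, stagnate, or regress despite growing elsewhere, and other labs' mixed results cannot predict ours.
2. Image daily and log larval age, because growth can reverse. One mouse melanoma model at 31 °C reaches roughly 170% by day 3 (250% for tumor-repopulating cells), then drops steeply at 5 to 6 dpf.
3. Compute B as area × mean intensity summed across deposits. Calibrate against known cell numbers so that B represents burden.
4. Investigate drops with tolerated dexamethasone versus vehicle. It prevents the melanoma drop, suggesting immunity, although its effects are broad.
5. Screen where controls grow, since inhibitors need growth to inhibit.
6. If pilot controls peak, fix that day, rank by B(peak)/B(0) relative to vehicle, and list B(final)/B(peak) separately to keep later loss distinct. Otherwise, rank by B(final)/B(0) relative to vehicle.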